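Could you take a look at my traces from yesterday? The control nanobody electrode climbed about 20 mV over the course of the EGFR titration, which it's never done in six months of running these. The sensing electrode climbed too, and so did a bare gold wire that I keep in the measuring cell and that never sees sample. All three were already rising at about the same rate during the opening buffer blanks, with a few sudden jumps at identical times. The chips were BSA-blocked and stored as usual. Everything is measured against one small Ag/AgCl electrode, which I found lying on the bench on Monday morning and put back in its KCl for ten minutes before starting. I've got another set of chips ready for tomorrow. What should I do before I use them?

Replace or recondition the Ag/AgCl reference, and check it before using the new chips. From your description, it almost certainly dried out on the bench. All three electrodes drifted and jumped together, even during blanks, and the wire never sees sample, so the cause is something they share. A falling reference potential makes every channel rise, and bubbles or salt crystals at the frit would explain the jumps.

1. Inspect it today. If it's refillable, replace the filling solution with the specified KCl, tap out any bubbles and soak the tip in the same solution overnight. Dissolve any salt crust with warm deionised water first. Ten minutes is rarely enough to rewet a dry frit.

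2. Measure it against a trusted reference of the same type, both in KCl, using a high-impedance input. Look for a difference within about 5 mV, drifting less than 1 mV over 30 minutes, with no jumps. If it fails, replace it. Borrow a spare today so that tomorrow doesn't depend on its recovery.

3. Run the gold wire and an old chip in your measuring buffer for 30 minutes after they settle. Use the new chips once the baseline is as flat as usual.

4. If the shared drift persists with a good reference, check the reference lead and clip, make sure the junction is submerged and free of bubbles, and try fresh buffer in a clean cell. Then short the inputs to check that the instrument reads a steady zero.

There's no reason to change your chip preparation. Subtracting the control from yesterday's sensing trace should cancel the reference drift if they were recorded simultaneously. If that difference is flat through the blanks and the jumps disappear, the titration is probably usable, though I'd confirm it with tomorrow's run. Keep the gold wire in the cell, since it's a useful early warning of reference trouble.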